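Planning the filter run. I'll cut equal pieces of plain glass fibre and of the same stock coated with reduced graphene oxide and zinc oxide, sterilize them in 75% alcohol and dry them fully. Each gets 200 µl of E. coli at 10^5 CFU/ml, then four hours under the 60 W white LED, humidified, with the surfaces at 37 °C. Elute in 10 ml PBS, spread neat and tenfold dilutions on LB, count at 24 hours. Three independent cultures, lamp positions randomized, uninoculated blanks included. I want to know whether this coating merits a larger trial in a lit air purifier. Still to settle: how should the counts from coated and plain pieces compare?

Each piece receives 2 × 10^4 CFU, so complete recovery in 10 ml gives about 200 colonies per 100 µl spread neat, and 20 at the tenfold dilution. Plain glass fibre is inert and kept humid, so it should give countable plates despite some elution loss. The coating should reduce survival through reactive oxygen species, helped by zinc release and contact damage.

Some of that reduction could occur without light, but killing by either route is useful in a lit purifier. Tighter retention could also lower counts, though mimicking a tenfold kill would require the coating to release ten times fewer cells than the same fibre stock, eluted identically. That is less likely than killing, and this screen only has to justify a larger trial. I'll report the reduction in recoverable CFU under light without assigning a mechanism.

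Coated pieces should give clearly fewer colonies than plain ones, with clean blanks. A drop of roughly tenfold or more across all three cultures would merit the larger trial.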